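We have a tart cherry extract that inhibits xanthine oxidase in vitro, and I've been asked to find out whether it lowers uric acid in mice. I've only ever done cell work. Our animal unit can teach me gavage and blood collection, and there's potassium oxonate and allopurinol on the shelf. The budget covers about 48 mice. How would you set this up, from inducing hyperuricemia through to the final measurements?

I'd run a seven-day oxonate model in male ICR or C57BL/6 mice aged six to eight weeks. Oxonate inhibits uricase, which normally keeps mouse urate low. Get ethics approval, allow a week's acclimatization, and ask to learn intraperitoneal injection too.

Use eight mice for a pilot, four on vehicle and four on oxonate, looking for a 1.5 to twofold rise at two hours. If it's weak, add oral hypoxanthine at 300 mg/kg. Randomize the other forty by weight into five groups of eight:

- Normal controls get vehicles only.
- Model controls get oxonate plus vehicle.
- Positive controls get oxonate plus allopurinol at 10 mg/kg.
- Two test groups get oxonate plus extract, with 200 and 600 mg/kg being reasonable starting doses for a crude preparation.

Each morning, inject oxonate at 250 mg/kg in sterile 0.5% sodium carboxymethylcellulose, then gavage the treatment an hour later, both at 10 mL/kg. Prepare them fresh, keep the oxonate stirring because it settles, and protect the extract from light. Weigh the mice daily. Gavaging the oxonate can also work if you'd rather learn one technique, but the rise varies between labs and may be small, so pilot that route for the full seven days.

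On day seven, remove food two hours before oxonate and collect terminal blood under anesthesia one hour after treatment. Stagger dosing and alternate groups so every mouse has the same interval. Separate serum promptly, since urate can rise in standing mouse blood, and store it at −80°C. Snap-freeze liver and one kidney, and fix the other.

- Measure serum urate as your primary outcome, comparing groups with model controls by ANOVA and Dunnett's test.
- Assay liver xanthine oxidase activity to test your mechanism.
- Check creatinine, urea and ALT for toxicity.

Polyphenols can interfere with peroxidase-based urate kits and mimic a benefit, so check spike recovery in treated serum or confirm by HPLC. If oxonate raises urate and allopurinol lowers it, even a negative extract result is informative.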